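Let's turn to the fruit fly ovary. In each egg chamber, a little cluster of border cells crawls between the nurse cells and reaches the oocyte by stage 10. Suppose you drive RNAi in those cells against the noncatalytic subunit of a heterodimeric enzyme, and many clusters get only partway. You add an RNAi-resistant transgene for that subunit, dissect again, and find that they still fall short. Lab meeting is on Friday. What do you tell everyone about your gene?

Many of you want to say that the hairpin hit something else. It might have, but think about what you actually put back. You supplied half an enzyme. If that half needs its partner to stay soluble, and little free partner is around, your new protein may clump or be degraded. Leaving the partner's gene untouched doesn't guarantee a spare supply. So on Friday, you say that the question is open and that you're going to express both subunits together.

How do you do that properly? Begin with a quick test in cultured fly cells. Make your subunit with and without its partner, and compare how much there is in total with how much stays in solution. If the partner helps, you have a clue.

Next come the crosses, and these matter most. You need a non-targeting control and four RNAi genotypes, carrying a neutral transgene, the resistant subunit, the partner, or both. Use one driver so that the proteins appear in the same cells together, and keep the number of UAS constructs equal. Also express the partner and the pair without RNAi, because extra enzyme could alter migration itself.

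With the partner present, try several expression levels of your subunit and keep the weakest that rescues fully. Score at stage 10, before stragglers can catch up, and compare each genotype with both the knockdown and the control.

What would persuade us? We want to see the pair bring the clusters home when neither subunit can, and we want RNAi against the partner to stall them too.

After that, you can swap in a catalytically dead partner to ask whether the chemistry matters. You can also try mutants of your subunit, with the partner present and protein levels matched. Check their solubility and activity separately, because abundant partner can prop up a fragile protein.

One caution is that this reasoning rests on a single complex in mouse brain. Your crosses will show whether it holds in the ovary.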